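## Similar sequences do not make gaps safe evidence

When you build a maximum-likelihood tree from an automatic alignment, modeling insertions and deletions (indels) sounds better than discarding them. Yet even at about 94% identity, with few, short gaps, alignment error erases the indel model's whole advantage in recovering the branching order. A relative gain of 15–20% in correct trees on true alignments disappears, leaving the model level with or slightly behind treating gaps as missing data.

Tree shape sets the cost. On balanced four-taxon trees, the methods roughly tie. When two non-sister branches are ten times longer than the rest, at about 70–85% identity, the indel model's success rate is roughly 20 percentage points lower.

This happens with ClustalW alignments and the column-by-column indel model dnamlε, on small trees of simulated DNA. Be alert whenever software places the gaps and a tree method then counts them as evidence.

## Why the gain disappears

The aligner's errors cause the loss, even when sequences evolve exactly as the model assumes. One possible explanation is that the aligner squeezes unrelated residues into shared columns, forcing false histories. Another is that gap placement echoes the aligner's own guide tree.

## When to count gaps

- **For branching order from such an alignment, default to gaps as missing.** The indel model does keep a small lead around 96% identity, with substitutions and gaps near 2% each, and roughly ties on the most gap-rich alignments.
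- **For relative branch lengths, keep the indel model if indels are short, mostly single bases.** Its advantage on a score combining branching order and relative branch lengths survives automatic alignment, with roughly 10% less error at 94% identity. The margin is sometimes negligible at lower identity.
- **With long gaps, treat gaps as missing for either purpose.** Even on true alignments of eight sequences, mostly three-base gaps nearly remove the gain in branching order, and a long tail of larger gaps reverses it. Both worsen the combined score.

## Other alignments and larger trees

On curated ribosomal RNA alignments, the indel model improves agreement between trees built from separate halves of the columns, which reflects consistency rather than accuracy.

For other aligners, other indel models, larger trees or automatically aligned real sequences, the loss may carry over, so check before relying on gaps. Simulate a few hundred families matching your sequence length, divergence, gap lengths and likely tree shape, then strip the gaps and realign with your own pipeline. Score both methods against the known trees using those realignments.

Use the indel model if it wins by more than sampling error on the quantity you need. Otherwise, treat gaps as missing.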